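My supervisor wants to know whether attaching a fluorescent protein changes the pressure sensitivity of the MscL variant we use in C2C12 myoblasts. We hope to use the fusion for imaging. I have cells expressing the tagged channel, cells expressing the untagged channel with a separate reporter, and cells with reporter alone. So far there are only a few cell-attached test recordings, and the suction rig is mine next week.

The easy mistake would be to ramp once, find equal thresholds and declare the tag harmless. Fresh patches often give partial responses, little bursts whose onset can be similar even for quite different channels. The cytoskeleton probably carries some of the load at first. I need full responses, which tend to appear with repeated suction and are larger, quieter and quick to close. For a sensitive channel, their threshold might be little more than half the early value.

First, I'll match pipettes across groups within 6–10 MΩ. Pilot patches will set my ramp speed, pause and cycle cap. I'll try about ten cycles, as there is no known optimum.

Next, I'll take each patch to about 150 mmHg without stopping for flickers, release, wait for recovery and repeat until I have several full responses or hit the cap. Reporter-only cells get identical treatment and should show nothing comparable.

For analysis, I'll hide construct and pressure, classify every waveform and reject sweeps that stay off baseline. Then I'll read the measured pressure at the first evoked current or clear bend in the trace. Each patch gets a separate average for each class, and the verdict rests on full thresholds, with cells as replicates. I'll also give partial thresholds, cycles to conversion and the fraction that never convert. A partial value will never stand in for a missing full one.

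The approach has thin support, drawn from neurons, so myoblasts need their own checks. I'll plot threshold by cycle to look for a plateau, then see whether excised patches agree. I'll also watch for partial thresholds crowding my pressure ceiling, which could compress differences.

For comparison with the literature, I'll estimate τ = γ + rP/2, taking adhesion γ as 1.6–3.7 mN/m, r as tip radius and P as suction at 133 Pa per mmHg. If we later ask how untouched myoblasts respond, I'll revisit the early sweeps.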